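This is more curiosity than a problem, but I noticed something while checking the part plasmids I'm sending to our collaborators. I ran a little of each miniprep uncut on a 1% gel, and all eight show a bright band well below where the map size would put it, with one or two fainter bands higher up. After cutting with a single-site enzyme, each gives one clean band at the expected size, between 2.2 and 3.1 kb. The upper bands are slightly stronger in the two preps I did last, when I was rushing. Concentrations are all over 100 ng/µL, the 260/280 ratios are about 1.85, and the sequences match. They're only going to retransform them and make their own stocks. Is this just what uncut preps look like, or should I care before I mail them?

That's just what uncut preps look like, so go ahead and mail them.

- The bright band is supercoiled plasmid, which is compact and runs ahead of linear DNA of the same size.
- The fainter upper bands are nicked circles and possibly dimers. Both collapse to one band of the expected size with a single cutter, just as you saw.

Rushing probably nicked a little more DNA in the last two preps, which won't matter for retransformation. Gentle inversion and keeping lysis under five minutes will minimize it in future.

About 10 µL of each in a sealed screw-cap tube is plenty and travels fine at room temperature. Include the maps, concentrations and antibiotic resistances so they can get started straight away.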